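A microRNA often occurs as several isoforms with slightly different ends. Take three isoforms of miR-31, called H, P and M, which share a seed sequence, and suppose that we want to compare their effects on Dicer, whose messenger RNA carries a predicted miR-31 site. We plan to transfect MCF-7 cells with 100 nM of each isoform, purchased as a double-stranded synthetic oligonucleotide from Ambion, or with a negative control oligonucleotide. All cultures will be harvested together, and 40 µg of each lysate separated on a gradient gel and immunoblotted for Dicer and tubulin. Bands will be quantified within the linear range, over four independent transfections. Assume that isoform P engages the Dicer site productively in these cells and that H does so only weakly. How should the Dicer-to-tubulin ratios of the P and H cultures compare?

If P engages the site productively, it should reduce translation or stability of the Dicer message, and the protein should fall as the existing pool turns over. Weak engagement by H should do much less. A shared seed does not prevent this, since the ends can affect Argonaute loading and pairing outside the seed.

Could the oligonucleotides themselves create the difference? Passenger design, chemical modification and preparation quality can affect mimic potency. However, all three come from one supplier in the same format, and to erase or reverse the expected order, the P preparation would have to be substantially defective. Nothing suggests that, and productive engagement is given. A second supplier would help in generalizing to natural isoforms, but it does not change this prediction.

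I also wonder whether 100 nM could let a weak isoform catch up. A high dose may narrow the gap, but Argonaute capacity limits how much mimic becomes active, and a poorly engaged site should still be repressed less. General competition for that machinery should be similar with the negative control. Nor should falling Dicer undermine the effect, because these mature duplexes do not need dicing.

I expect the Dicer-to-tubulin ratio to be lower in the P cultures than in the H cultures, with H close to or slightly below the negative control. With roughly two to three days allowed for protein turnover, P should give a partial reduction, as is typical for a single microRNA site.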